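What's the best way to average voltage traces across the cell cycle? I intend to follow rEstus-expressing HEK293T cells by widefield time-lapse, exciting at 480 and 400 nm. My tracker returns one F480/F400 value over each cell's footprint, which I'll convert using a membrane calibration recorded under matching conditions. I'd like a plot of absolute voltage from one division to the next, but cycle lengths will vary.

That footprint includes the cell interior, where spots light up at 400 nm with little counterpart at 480 nm. They reduce your ratio, placing the trace too far toward depolarization.

Have the tracker output a thin perimeter instead. Review both wavelengths at every time point, retaining only distinct membrane with no overlapping spots. Read the same retained pixels in each channel, subtract the respective backgrounds, and form F480/F400. Use this selection rule for the calibration cells as well. After converting to voltage, rescale each division-to-division interval from 0 to 1 and average the traces.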